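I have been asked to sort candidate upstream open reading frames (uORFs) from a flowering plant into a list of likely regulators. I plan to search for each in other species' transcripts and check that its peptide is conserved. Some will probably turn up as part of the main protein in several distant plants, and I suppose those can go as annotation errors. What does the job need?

First I need each candidate's fraction of fused records, fused / (fused + separate), from at least ten homologous transcripts. One real regulatory uORF family appears joined to the main ORF in about a quarter of its records, so deleting everything widely fused could cost me a regulator. Suspected protein fragments can score a quarter too, so passing proves little. A cutoff of 0.3 is workable, though not shown to beat other filters. I will keep conserved candidates below it and mark the widely fused or borderline ones unresolved.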